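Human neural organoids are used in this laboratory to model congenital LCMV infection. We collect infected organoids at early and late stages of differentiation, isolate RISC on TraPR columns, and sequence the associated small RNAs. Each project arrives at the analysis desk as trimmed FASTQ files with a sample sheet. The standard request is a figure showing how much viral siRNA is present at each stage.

1. Build a combined human and LCMV reference with complete segment ends, because the reads needing most attention map there.
2. Align 18–32-nt reads with STAR in local mode. Require 16 or more matched bases, cap the mismatch fraction at 0.1, disable splicing, and set both length-scaled thresholds, for score and matches, to zero. End-to-end alignment would lose an overhanging base's read or treat the base as a mismatch. Keep multimappers, counted once each, because the ends are similar.
3. Permit up to three soft-clipped bases and add them back to the length. Otherwise, reads fall into the wrong size class.
4. Tabulate the commonest viral reads by position, strand, length and extra bases. Watch for a 20-nt terminal RNA whose first base is a non-templated G. It seems largely independent of Dicer and is retained by TraPR, and its 21-nt relatives pass as siRNAs in a count based on size.
5. Flag reads starting at a terminus with that G. This is the decisive step. Examine all four ends, remember that reverse-strand records display a trailing C, and check whether your reference already carries the base.
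6. Count unflagged 21–23-nt reads from both strands. Never mask the ends, which are also rich in likely Dicer products.
7. Multiply by 1,000,000 and divide by human miRNA reads. Plot a second value with flagged reads restored. The exclusion is a precaution resting on little evidence and may cost some true siRNAs, so show its influence in organoids.
8. Test phasing by tallying 5′ positions modulo 22 on each strand. Use whole segments and the terminal 100 nt, since a terminal signal is easily diluted. Verify that one sequence is not driving the result, and compare Dicer-deficient samples where possible.
9. Inspect both strands for a peak around 22 nt. If it is missing, label the figure "candidate siRNA-sized reads," because their origin remains uncertain.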